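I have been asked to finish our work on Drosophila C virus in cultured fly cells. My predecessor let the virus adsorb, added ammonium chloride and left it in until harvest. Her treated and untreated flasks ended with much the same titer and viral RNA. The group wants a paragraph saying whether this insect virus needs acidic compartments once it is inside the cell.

I can only write that yield was unchanged on her schedule. A dose tolerated from the outset can sharply cut titer, RNA and capsids when first given during exponential growth, so her flasks haven't tested every stage they passed through. Evidence for that reversal comes from one virus, so I must check ours.

I'll map one synchronized cycle, then start the drug in separate flasks after adsorption and at closely spaced times before, during and after the rise. I'll harvest together against matched controls. Before writing "dispensable," I need every addition to do nothing despite confirmed neutralization.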